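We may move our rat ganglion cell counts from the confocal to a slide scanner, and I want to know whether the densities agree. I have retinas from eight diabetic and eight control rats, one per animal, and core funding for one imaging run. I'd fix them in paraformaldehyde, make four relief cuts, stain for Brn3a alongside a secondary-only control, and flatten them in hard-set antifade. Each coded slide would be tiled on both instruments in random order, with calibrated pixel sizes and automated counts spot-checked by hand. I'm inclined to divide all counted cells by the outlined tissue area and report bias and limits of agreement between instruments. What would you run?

Imaging the same slides on both instruments removes most of what could be mistaken for an instrument difference. Shrinkage, uneven staining and the fall in density from centre to periphery are shared by each pair of images. Bleaching or continued settling of the mountant could penalise whichever scan comes second, but random order keeps that from systematically favouring either instrument. Relief cuts matter little when you outline the actual tissue, and calibrated pixels put both areas on the same scale.

The scanner could miss dim or crowded nuclei through poorer optical sectioning, particularly if diabetes weakens Brn3a staining. That is a plausible risk, but it is also the disagreement you want to measure, and having both groups lets you see whether the paired differences are larger in diabetic retinas. Reduced Brn3a expression could look like cell loss on both instruments, which would limit a claim about survival without undermining this comparison.

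Good agreement could also be accidental, with missed nuclei offset by debris counted as cells, or with the software making the same mistakes on both sets of images. Totals alone would hide that, but your hand checks should expose errors large enough to matter, and the secondary-only control will show whether nonspecific signal is countable. Because you are counting the whole retina, there is no choice of fields to bias the result.

I would run it as you have described, dividing all counted cells by outlined area and reporting bias and limits of agreement with the animal as the unit. Sixteen pairs should estimate the bias reasonably well, although the limits will be less precise, with a confidence interval on each extending roughly one standard deviation of the differences either way. If that range is small beside the diabetic effect you need to detect, you have good grounds to move to the scanner.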